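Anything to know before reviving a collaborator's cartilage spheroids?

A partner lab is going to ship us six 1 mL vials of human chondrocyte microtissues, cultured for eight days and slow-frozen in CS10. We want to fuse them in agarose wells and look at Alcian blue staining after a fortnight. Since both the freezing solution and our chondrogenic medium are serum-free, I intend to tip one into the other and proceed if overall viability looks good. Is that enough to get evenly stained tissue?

Best answer: No, put three serum steps in between. Even with CS10, your shortcut kills a layer of surface cells and lowers metabolism. The interior keeps the viability number looking good, so your check would let it through. You would get fused tissue with weaker staining overall and pale seams that more culture will not fix. Dead cells sandwiched at the contacts are the likeliest source of those lines.

Bring the vials and all solutions to 37 °C, then:

1. Wash each vial's contents in 10 mL of 90% fetal bovine serum in medium, without DMSO.
2. Leave them five minutes in 50% serum.
3. Leave them five more in 10%.
4. Rinse into your chondrogenic medium.

That keeps almost every cell alive and gives better staining. Set the incubator to 2% oxygen, as 20% produces pale joints by itself.

If serum is forbidden, human serum albumin at 2.25, 1.25 and 0.25 mg/mL might substitute, though it supplies only about a tenth as much albumin and needs a side-by-side check against serum. Otherwise, use the serum series on all six vials.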